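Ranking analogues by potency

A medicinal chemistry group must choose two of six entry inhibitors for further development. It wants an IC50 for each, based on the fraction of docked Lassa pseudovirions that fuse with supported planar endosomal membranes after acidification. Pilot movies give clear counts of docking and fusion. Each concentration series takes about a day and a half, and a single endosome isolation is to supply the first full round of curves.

The ranking depends above all on a decision made before any curve is measured. Store the endosomes at 4 °C, and instruct the person isolating them not to freeze any that are intended for fusion work.

Aliquots at −80 °C appear to promise identical material for every analogue. However, thawed endosomes can assemble into irregular membranes that have lost the ability to support fusion, for reasons that remain uncertain. Because particles still dock normally, the assay seems to be running, and every analogue may appear fully effective at its lowest dose. Such data yield no IC50, and the preparation cannot be rescued.

1. Fit all six series into the two weeks after isolation, forming membranes from the refrigerated stock as required. Expect to lose about 25% of fusion permissiveness over that period. Use further isolations for biological replication or longer work.
2. On the fresh material, verify a smooth membrane and determine the baseline efficiency, E = fused particles / docked particles.
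3. Repeat the inspection and a vehicle measurement at every session. Good docking with almost no control fusion calls for examining the membrane and the storage history.
4. At each dose, calculate inhibition = 1 − (E treated / E vehicle), with both values from the same day and preparation. Normalizing to the fresh baseline would flatter the analogues tested last.
5. Divide the desired number of control fusion events by the current vehicle efficiency to find how many docked particles to score. A 25% decline raises this by about a third. Do not assume steady decay, and replace stock that declines much further.
6. Fit inhibition against log concentration and compare the IC50 values.

This storage guidance rests on narrow evidence and may not extend to other viruses, other cell sources or preformed membranes. The 25% is not a correction factor. Before relying on any freezing protocol, even with cryoprotectant, check a small portion against unfrozen endosomes from the same isolation for smoothness and fusion.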